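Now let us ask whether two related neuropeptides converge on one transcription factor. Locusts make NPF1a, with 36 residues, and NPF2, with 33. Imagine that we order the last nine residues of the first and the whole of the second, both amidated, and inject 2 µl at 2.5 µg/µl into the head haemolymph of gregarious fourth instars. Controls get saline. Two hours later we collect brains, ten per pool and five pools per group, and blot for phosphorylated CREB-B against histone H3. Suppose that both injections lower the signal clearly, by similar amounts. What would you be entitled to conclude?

The first thing I notice is that one peptide is a fragment and the other is complete. Could nine residues lack the activity of full NPF1a? That would matter if the fragment did nothing, because I might then invent a difference between the peptides. Here it clearly lowers the signal. The amidated C terminus is also the main receptor-activating region in this family, so activity is unsurprising. For truncation to mislead me now, the fragment would need an effect that its parent lacks, which is much less likely.

Next I work out the doses. Each animal gets 5 µg, which is roughly 4.5 nmol of the fragment or 1.3 nmol of NPF2. Equal mass therefore means about three to four times as many fragment molecules, and their stability and access to the brain may differ too. Similar decreases cannot establish equal potency, particularly if both responses are at their ceiling, but I don't need equal potency to see a shared direction.

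In roughly 100 µl of haemolymph, those doses would initially give tens of micromolar, far above normal signalling concentrations, although less will reach the brain. One peptide could plausibly activate the other's receptor, which limits what I can say about the route. General injection stress is covered by saline, and a few micrograms of peptide are unlikely to cause enough nonspecific harm to explain a clear fall. A scrambled peptide would tighten that point.

I would conclude that the NPF1a C-terminal peptide and NPF2 are each sufficient, at this dose, to lower brain phospho-CREB-B relative to H3 within two hours in gregarious nymphs. That supports convergence on CREB-B as a shared downstream target. It leaves open whether they act directly, in the same neurons or through separate receptors, and whether total CREB-B changes. To show that the endogenous peptides normally do this, I would knock down each peptide or its receptor.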